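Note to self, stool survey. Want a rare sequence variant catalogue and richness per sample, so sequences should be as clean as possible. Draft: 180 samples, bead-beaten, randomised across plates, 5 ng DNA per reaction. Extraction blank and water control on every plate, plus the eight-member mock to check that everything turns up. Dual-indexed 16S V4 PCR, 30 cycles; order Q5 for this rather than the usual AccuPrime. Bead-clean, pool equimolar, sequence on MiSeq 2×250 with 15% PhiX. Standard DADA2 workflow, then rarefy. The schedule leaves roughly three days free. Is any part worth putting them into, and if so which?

What comes out of DADA2 is a list of amplicon sequences too abundant to be explained by its error model and not recognised as chimeras. I want each to represent a sequence that was in the stool. For that, contamination, miscalls and PCR products with no true original must all be kept out.

The blanks and randomisation address contamination, and 5 ng of stool DNA is not a low-biomass input. PhiX supports base calling, while nearly complete read overlap across V4 helps remove miscalls. Dual indexing limits misassignment, and rarefying equalises depth, though it cannot tell real variants from false ones.

Does Q5 secure the PCR step? Its fidelity means fewer substitutions, which denoising already handles fairly well. It says nothing about chimeras, formed when an incomplete product primes on another template. Their frequency depends on the enzyme and conditions, and rises in late cycles. Thirty cycles from 5 ng probably reaches the plateau, so I could be trading errors that are easy to remove for harder ones. I don't know that Q5 is worse here, but I have only assumed it is cleaner.

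Won't chimera removal cope? It catches many, but survivors are well-read, low-abundance sequences that look just like the rare variants I want. Checking that all eight mock members turn up would miss them, and finding them after the main run would mean amplifying 180 samples again.

So the three days go to the PCR conditions. I'll amplify the mock and a couple of stool extracts in replicate with Q5 and AccuPrime, at 30 and about 22 cycles, and sequence them on a small MiSeq run, which should just fit once the enzyme arrives. At equal depth, I'll compare unexpected mock variants surviving the full workflow, allowing for known within-genome copies, and chimeric fractions in stool. I'll use the condition with the fewest false variants that gives enough library, letting stool chimeras break a tie and keeping AccuPrime if Q5 shows no advantage.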